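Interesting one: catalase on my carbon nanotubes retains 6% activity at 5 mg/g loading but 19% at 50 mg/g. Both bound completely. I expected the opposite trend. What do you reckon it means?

My bet is that catalase is unfolding on the bare nanotube surface. At low loading, each molecule has room to spread over the hydrophobic carbon, distorting or separating its subunits. At higher loading, neighbours restrict that spreading, and later arrivals find the most damaging sites taken. Diffusion limitation would normally give the opposite trend.

Your active loading rose from 0.3 to 9.5 mg/g, and complete binding suggests there is room for more. I'd try these next:

- Run 50, 100, 200 and 400 mg/g, measuring unbound protein too. Retention should climb until crowding or diffusion takes over.
- Load 5 mg/g catalase onto tubes pretreated with about 45 mg/g BSA. A large improvement would support the surface explanation and save enzyme.
- Incubate both catalase concentrations without nanotubes. If the dilute one loses activity, subunit dissociation or loss to the vessel walls is contributing, so load from a smaller volume.

Compare samples at equal catalase concentration using initial rates at about 10 mM peroxide, with a matched nanotube blank. Tubes absorb strongly at 240 nm and residual metal can decompose peroxide, so filter timed samples or measure oxygen.

If retention stays poor, move to oxidised or PEG-coated tubes, and do any sonication before adding the enzyme.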